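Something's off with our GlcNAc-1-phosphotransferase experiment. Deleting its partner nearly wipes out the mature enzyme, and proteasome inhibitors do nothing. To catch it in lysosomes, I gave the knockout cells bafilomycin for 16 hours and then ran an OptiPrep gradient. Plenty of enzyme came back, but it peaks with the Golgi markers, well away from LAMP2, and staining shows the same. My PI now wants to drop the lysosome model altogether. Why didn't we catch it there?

Most likely, bafilomycin stopped the enzyme from reaching lysosomes. It neutralises the Golgi and endosomes too, and over 16 hours it appears to block Golgi exit, so the enzyme's location needn't show where it's normally degraded. I wouldn't drop the model yet, as rescue by bafilomycin but not proteasome inhibitors fits it, although it doesn't prove it.

These are the possibilities, likeliest first:

1. Delivery was blocked. Repeat with E64d (10 to 20 µM), leupeptin (100 µM) and pepstatin A (10 µM) for 24 hours, which inhibit proteolysis while leaving pH largely alone. LC3-II accumulation will confirm that they're active.

2. You rescued a different form. Site-1 protease cleaves the precursor in the Golgi, so check that the recovered band is the mature size. If it's mostly precursor, look at processing.

3. The enzyme really is destroyed before lysosomes, by a pH-sensitive Golgi or endosomal protease, or is shed. Blot concentrated medium and look for fragments with an antibody against the luminal region.

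The best test is to isolate lysosomes without bafilomycin from wild-type and knockout cells, each with and without protease inhibitors, since digestion can leave too little enzyme to reveal delivery. I'd use magnetic iron-dextran capture or LysoIP ahead of another gradient, because cells lacking mannose 6-phosphate tagging have storage-filled lysosomes with altered density. Check for Golgi and ER contamination, then compare precursor, mature enzyme and fragments, normalised to LAMP2. Use long exposures and keep the bottom of the gel, where an antibody or tag on a cytosolic tail may reveal membrane stubs. Some enzyme is lysosomal even in wild-type cells, so look for more fragments or a larger rise with inhibitors in the knockout.

In parallel, stain cells given vehicle, bafilomycin, protease inhibitors, or both treatments, using GM130 and LAMP2 as markers. If protease inhibitors alone put the enzyme in lysosomes, and adding bafilomycin keeps it in the Golgi, you have your explanation. Absent staining is inconclusive, because the epitope can be digested and the inhibitors don't reveal the enzyme in every cell line.

If that's ambiguous, build up the Golgi pool with a shorter bafilomycin treatment, then wash it out into cycloheximide with or without protease inhibitors. Bafilomycin reverses slowly, so confirm reacidification with LysoTracker. Protease inhibition is rarely complete, so I'd want positive evidence for another route before abandoning the model.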